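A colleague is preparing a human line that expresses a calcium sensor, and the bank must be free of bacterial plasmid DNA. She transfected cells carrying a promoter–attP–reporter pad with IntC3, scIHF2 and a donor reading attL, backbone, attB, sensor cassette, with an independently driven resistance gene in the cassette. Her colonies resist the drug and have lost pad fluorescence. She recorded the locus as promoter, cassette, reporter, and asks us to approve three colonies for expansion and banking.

Colonies like these arise when a cell keeps the resistance gene and stops expressing the pad reporter, which can happen by several routes. Her record assumes that the donor's attL and attB recombine first and discard the backbone. With both sites present, however, IntC3 tends to join genomic attP directly to attL, passing over its natural partner attB and inserting the entire plasmid. Her targeted colonies probably contain the very DNA the bank must exclude. Approval should wait for these steps.

1. Redraw the locus with the donor opened at attL. The exchange POP′ × BOP′ returns attP and attL, with no attR, giving flank, pad promoter, attP, backbone, unused attB, cassette, attL, pad reporter, flank.

2. Check the selection against that drawing. Her independently driven marker works here, whereas a promoterless one behind attB would be separated from the pad promoter by the backbone. Many resistant, dark colonies may not be targeted at all, so she should pick more than three.

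3. Pair a pad promoter primer with a backbone primer, and a primer at the cassette's far end with a pad reporter primer. Also draw insertion through attB and insertion of a backbone-free circle, and test their junctions in parallel.

4. Subclone the positives, sequence both junctions and confirm the internal order by PCR. Check copy number with a Southern fragment that reaches into the genomic flank.

5. If the backbone is present, arrange a separate Cre or Flp excision and verify it before banking. This means rebuilding the donor if it lacks suitably placed recognition sites.

The preference is unexplained and rests on limited evidence from one locus in one cell line. She can check it herself: if all n independent targeted clones share a route, the one-sided 95% lower bound on its frequency among recovered clones is 0.05^(1/n).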